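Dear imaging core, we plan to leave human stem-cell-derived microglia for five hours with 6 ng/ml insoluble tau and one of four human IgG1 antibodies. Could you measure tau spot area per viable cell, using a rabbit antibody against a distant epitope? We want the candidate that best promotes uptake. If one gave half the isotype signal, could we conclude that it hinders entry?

Thanks for asking. Competition with the stain is the usual worry, but your distant epitope makes that unlikely. Our concern is that you would infer a flow from what remains at one moment. Anything removed quickly looks scarce, however much arrives. Cytochrome c leaking from damaged mitochondria, for example, can be deceptively sparse in the cytosol, probably because cells ship it out in vesicles.

Your cells digest tau while collecting it, so you might discard the antibody that clears it best. In primary mouse microglia, IgG1 antibodies that engage Fcγ receptors can roughly halve staining, while preventing engagement doubles the control signal, probably because complexes still enter but linger. Brightness can therefore invert a ranking.

We can only suspect this in human cells. Please add an effectorless version of each hit, with identical variable domains, which should make staining rebound if receptor-driven clearance explains the drop. Confirm delivery to acidic compartments with pHrodo-labelled antibody, with and without tau. Report the dimming as net tau lowering, and measure tau loss from the medium before concluding anything about entry.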